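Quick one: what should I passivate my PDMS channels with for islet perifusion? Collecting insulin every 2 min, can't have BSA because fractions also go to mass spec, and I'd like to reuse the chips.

I'd use Lipidure-CM5206, a phosphorylcholine polymer. It resists protein adsorption, adds no protein to your fractions and is water-insoluble, so it should shed much less than a surfactant.

1. In a fume hood, dissolve it at 0.5 wt% in 1:9 (v/v) ethanol/chloroform. Coating from ethanol alone can leave PDMS barely protected, whereas chloroform swells it and probably anchors the polymer. Using glass and PTFE, briefly fill the bonded, dry channels, trying a spare chip first for distortion or delamination.
2. Clear the excess with filtered air, vent overnight, then dry under vacuum until the mass stops falling, since residual chloroform harms islets.
3. Hydrate in buffer for an hour, then flush for 30 minutes before loading islets.
4. Blocking may differ between proteins, so run an insulin standard near your expected basal concentration through the complete setup, collecting every 2 minutes. Aim for about 90% recovery and prompt washout. This also gives you the delay to subtract from your secretion traces.
5. Send a buffer-only fraction for mass spec to check for coating and PDMS leachates.

Without BSA, tubing and collection plates can take up more insulin than the chip. Use short PEEK lines and low-binding plastics, and split fractions promptly. Acidifying the mass spec portion with 0.1% formic acid and adding 20 to 30% acetonitrile helps keep insulin in solution, if your LC method allows it.

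Between runs, remove the islets, flush with buffer and then sterile water, and refrigerate filled. Applied this way, the coating should tolerate several rounds of ethanol washing and heat sterilisation. Check recovery and a carryover blank before reuse, and recoat when recovery falls.

If you need many runs per chip, covalently grafted sulfobetaine polymer is more durable, though more work to set up. PEG-silane on freshly oxidised PDMS is a simpler covalent option, but it deteriorates with storage and needs thorough washing. Skip Pluronic and Tween, which leach and suppress ionisation.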